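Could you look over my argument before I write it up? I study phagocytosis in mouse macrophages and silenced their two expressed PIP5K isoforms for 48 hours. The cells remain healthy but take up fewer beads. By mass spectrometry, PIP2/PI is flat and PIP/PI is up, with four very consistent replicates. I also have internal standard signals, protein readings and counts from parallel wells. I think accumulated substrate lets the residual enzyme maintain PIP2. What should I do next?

First find out whether PIP2 really was maintained. Combined PIP5K knockdown can lower PI in viable cells. Evidence for this is narrow, so it needs testing in your macrophages.

The fold change in PIP2/PI equals the fold change in PIP2 per cell divided by that in PI per cell. If both fell by a fifth, your ratio would stay flat, while unchanged PIP would appear to rise by a quarter. Consistent replicates would all share that bias, and internal standards correct only for recovery.

1. Divide PI by its internal standard alone, and compare identically seeded silenced and control wells within each experiment. Use your counts and protein to separate fewer macrophages from less PI in each. If the confidence interval excludes a shift that would alter your interpretation, keep the ratios for their precision.

2. Otherwise, stop treating those ratios as amounts. Express each lipid against its own standard and then per cell or per unit protein.

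3. Work out what those values can resolve. Estimate the coefficient of variation (CV) from controls. For 80% power to detect a fractional change d, you need about 16 × (CV/d)² replicates per group. If CV and d were both 0.20, that would be sixteen, against your four. A loading-control protein or another phospholipid may do no better. If the data cannot distinguish loss from maintenance, write that the PIP2 change is undetermined.

4. Move to a pan-PIP5K inhibitor dose series lasting about 30 minutes, and check PI again, especially near the solubility limit. Titrate in the macrophages, since cells may need micromolar doses, a thousand times or more what purified enzyme needs. Falling PIP2 and rising PIP with steady PI would support a PIP5K contribution. Confirm with a second compound, remembering that related inhibitors can share off-target effects.

5. Return to compensation only if PIP2 abundance proves maintained after silencing. At that point, blot for residual and upregulated isoforms.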